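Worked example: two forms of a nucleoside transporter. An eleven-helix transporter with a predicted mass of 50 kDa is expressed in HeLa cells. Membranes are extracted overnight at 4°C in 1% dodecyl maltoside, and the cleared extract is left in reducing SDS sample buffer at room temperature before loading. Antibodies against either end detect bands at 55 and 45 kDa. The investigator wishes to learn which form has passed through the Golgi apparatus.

The history of a sample determines how far its bands can be trusted. When a multipass protein is extracted directly in SDS and heated, even to 65°C, much of it can form a compact aggregate that resembles a larger glycoform. Such samples must be compared with a gentle preparation. Here the protein was already extracted cold in mild detergent and denatured without heat. That source of error is absent, and ordinary glycosidase analysis can proceed.

Denature the extract at 37°C and divide it into three portions. Treat one with Endo H, one with PNGase F, and one with buffer alone, and run them together. The buffer control reveals any change caused by the incubation itself.

A band that resists Endo H but shifts with PNGase F carries glycans processed in the Golgi, as expected for the 55 kDa form. A band sensitive to both carries high-mannose or hybrid glycans, and one that responds to neither probably lacks N-linked glycans. The stripped chain may run below 50 kDa, because hydrophobic helices bind SDS atypically.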